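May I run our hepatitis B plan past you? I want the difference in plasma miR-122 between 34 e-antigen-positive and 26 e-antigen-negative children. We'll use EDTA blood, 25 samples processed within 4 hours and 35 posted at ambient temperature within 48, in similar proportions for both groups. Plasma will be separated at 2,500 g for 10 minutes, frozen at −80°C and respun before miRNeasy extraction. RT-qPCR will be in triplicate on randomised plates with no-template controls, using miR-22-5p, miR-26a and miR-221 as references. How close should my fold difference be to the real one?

Let's walk a tube through the process. EDTA chelates magnesium, but carries over very little through miRNeasy and avoids heparin's inhibition of PCR. Then comes the post, where RNA could degrade or leak from cells. Our miR-122 comes from liver and is largely protected by proteins and particles, so we expect modest loss, and blood cells have almost none to add.

The references are more exposed, because platelets and other blood cells contain miR-26a and miR-221. The first spin leaves some platelets, freezing ruptures them, and the respin cannot remove what they have released. Individual normalised values will therefore shift, especially in posted samples. However, we are taking a ratio between groups with similar handling, so the shared shift cancels. Even if posting raised the references fourfold, a ten-percentage-point imbalance in posted samples would bias our ratio by only about 15%. Mostly we gain scatter.

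The extraction columns and reverse transcription favour some sequences over others, but do so in both groups, and randomised plates spread run effects evenly. That leaves the question of whether the references track disease. Liver expresses miR-22, so miR-22-5p could be higher in e-antigen-positive children and shrink our difference. As one of three references, though, a twofold rise would cost only a factor of 1.26, and we can check it against the other two.

We should therefore get a fold difference close to the real one, with systematic error probably in the tens of percent. Sampling uncertainty is likely to be larger: assuming a rough between-child standard deviation of 1.5 to 2 cycles, our 95% interval spans about 1.7- to twofold either way. We can go ahead as planned, including processing route in the model to absorb some of the scatter.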